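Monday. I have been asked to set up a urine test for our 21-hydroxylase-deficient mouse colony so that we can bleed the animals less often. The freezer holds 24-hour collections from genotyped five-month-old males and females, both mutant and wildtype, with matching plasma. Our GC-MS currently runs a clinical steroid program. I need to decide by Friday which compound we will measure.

Without adrenal CYP17A1, these animals accumulate progesterone. My first thought is pregnanediol, but that assumes human metabolism. Mice add more hydroxyls, so I could miss the informative peak. I should target tetrahydroprogesterone with three extra hydroxyls, tentatively at 6, 11 and 16, which rises in mutants of both sexes.

Could I follow the lost product instead? Tetrahydrocorticosterone can only support the result in females, since I cannot expect to detect it even in healthy males.

I will acquire full scans, compare genotypes within each sex and keep unidentified peaks. I want C21H34O5, mass 366. Its methyloxime-trimethylsilyl derivative should be 366 + 29 + 4 × 72 = 683, with fragments at m/z 652 and 562. Those values are calculated, and tetrahydrocortisol shares them, so I must check the whole spectrum and retention index before picking quantifier and qualifier ions.

Lacking a standard, I will call the identity tentative and the amounts semiquantitative. Diagnostic accuracy is unestablished, so my sex-specific cutoffs need testing in independent genotyped mice and checking against plasma progesterone.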